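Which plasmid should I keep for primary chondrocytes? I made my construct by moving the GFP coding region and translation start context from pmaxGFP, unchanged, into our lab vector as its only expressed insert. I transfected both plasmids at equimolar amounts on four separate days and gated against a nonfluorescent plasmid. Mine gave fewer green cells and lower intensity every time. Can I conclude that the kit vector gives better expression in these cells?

Cells score positive when their fluorescence clears the autofluorescence gate, so the percentage reflects brightness as well as delivery. That can mislead when vectors carry different reporters, even relatives as close as TurboGFP and the kit's GFP. Your plasmids carry the same reporter with the same start context, however, so no recloning is needed. Divide your vector's percentage and intensity by the control's within each day, and report those ratios. Yes, the kit vector gives better expression under your conditions, and it is the one to keep if that is your priority.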